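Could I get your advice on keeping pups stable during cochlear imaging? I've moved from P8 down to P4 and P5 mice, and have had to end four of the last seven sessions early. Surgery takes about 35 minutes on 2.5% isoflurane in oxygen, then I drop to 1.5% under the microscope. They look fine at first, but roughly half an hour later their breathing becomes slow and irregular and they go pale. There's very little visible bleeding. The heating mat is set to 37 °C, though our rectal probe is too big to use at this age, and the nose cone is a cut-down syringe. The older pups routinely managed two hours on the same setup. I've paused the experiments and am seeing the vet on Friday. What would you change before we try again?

My best bet is hypothermia compounding isoflurane's respiratory depression. P4 pups cool quickly, and a 37 °C mat doesn't guarantee a warm animal. I'd take these changes to the vet, in this order:

- Measure the pup's temperature. Put a fine thermocouple in the armpit, shielded from the mat, and aim for 35 to 37 °C from induction. Cover the body and warm the objective and immersion fluid, which draw heat from the head.
- Taper the isoflurane. Requirements fall over time, so try steps of 0.25% towards 1%, only while the pinch response stays absent. Agree on suitable analgesia.
- Prevent rebreathing. Fresh gas should sweep past the nose to an outlet, with minimal dead space. Keep the neck straight and chest free.
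- Protect their small reserves. Leave pups with the dam until needed, check for a milk spot, and ask about warmed subcutaneous glucose saline, around 10 to 20 µl/g.

Before Friday, put the thermocouple in a pup-sized tube of warm water under the objective for an hour, with oxygen flowing. If it cools, fix that first. If not, concentrate on the cone and dose.

Restart with one short session, logging breathing, colour and temperature every five minutes, and stop for pallor or slowing breaths. If warm pups still deteriorate, discuss ventilation or use acutely excised cochleae.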